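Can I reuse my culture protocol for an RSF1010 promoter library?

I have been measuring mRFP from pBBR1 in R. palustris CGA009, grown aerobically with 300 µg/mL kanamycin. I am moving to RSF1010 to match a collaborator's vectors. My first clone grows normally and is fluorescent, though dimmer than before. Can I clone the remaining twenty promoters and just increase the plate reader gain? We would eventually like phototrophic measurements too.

Your reader adds up light from expressing cells, while optical density includes every cell. A minority carrying the plasmid can thus give you a dim but healthy-looking culture, and extra gain will not fix that.

Your combination is a risky one. Kanamycin does as well as gentamicin for pBBR1-mRFP, but switch to RSF1010, or swap the cargo for lacZ, and you can end up with fewer plasmids than chromosomes. I would move to gentamicin at 300 µg/mL and do the following before cloning the rest.

1. Put wild type in your medium with each antibiotic and time how long it keeps growing. Plate it without drug and give survivors ten days. You want a fast stop with no comeback. Kanamycin's weaker killing might explain the trouble, but that is unproven.
2. Stop marker transcripts from running into mRFP, using an rrnC terminator or a flipped cassette. They can swamp a weak promoter.
3. Above all, test RSF1010-mRFP itself with each marker. Your pBBR1 experience does not settle this.
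4. Take total DNA from mid-log cells and run qPCR for the resistance gene and dxs. With standard curves at 90–110% efficiency, divide resistance gene copies by dxs copies. Anything under one is poorly maintained.
5. Count dark cells on a cytometer, using separate transformants and cultures revived from the freezer. Expect some even when copy number is good.
6. Redo the checks phototrophically, reading expression by RT-qPCR because mRFP cannot mature without oxygen.

Don't reach for more kanamycin first, since it costs growth with no proven gain. If changing markers fails, consider integrating into the native plasmid, and confirm that your site stays segregated in the light.

This advice has little replication behind it, and gentamicin's benefit for phototrophic maintenance is inferred. Trust your own checks, including when a kanamycin construct passes them.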